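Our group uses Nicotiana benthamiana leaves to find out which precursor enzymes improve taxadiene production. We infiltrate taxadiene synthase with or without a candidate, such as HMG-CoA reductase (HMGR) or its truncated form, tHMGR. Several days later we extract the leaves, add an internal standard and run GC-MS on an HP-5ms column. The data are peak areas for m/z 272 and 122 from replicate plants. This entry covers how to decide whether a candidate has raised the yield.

Establish what is in the peak before comparing areas. HMGR, and especially tHMGR, raises a native leaf compound that elutes about 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107. It can mimic a severalfold gain when taxadiene has not risen at all.

1. **Infiltrate four groups:** empty vector, synthase alone, candidate alone, and both enzymes. The candidate-only group matters most, because it shows the native compound without taxadiene. Replicates, internal standards and empty vector cannot reveal an interference that the treatment creates. If the synthase is stably integrated, use wild-type plants for the candidate-only group.
2. **Acquire full scans, such as m/z 30–300.** Monitoring only the usual ions discards the evidence that distinguishes the compounds.
3. **Overlay 218, 203, 175 and 147 on 272 and 122.** The first four mark the native compound. Compare spectra across the peak with a taxadiene reference and the candidate-only extract, concentrating on the leading edge, where the native compound emerges.
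4. **Separate the compounds if both are present.** Mix synthase-only and candidate-only extracts, and adjust the oven program or column until the mixture gives two resolved peaks. Then rerun the samples and integrate only taxadiene.
5. **Report the effect as undetermined if separation fails.** Subtracting the candidate-only area assumes that the synthase leaves the native compound unchanged.
6. **Apply three tests to any gain.** The resolved peak must grow, match taxadiene's full spectrum and be absent without the synthase.
7. **Check the compartment.** Native taxadiene synthase draws mainly on the plastid MEP pathway, whereas HMGR feeds the cytosolic mevalonate pathway. Some contribution from the cytosol is possible, but DXS and geranylgeranyl diphosphate synthase are better candidates.

The native compound's structure is unknown, and its abundance and separation may vary, so repeat the mixed injection whenever conditions change.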